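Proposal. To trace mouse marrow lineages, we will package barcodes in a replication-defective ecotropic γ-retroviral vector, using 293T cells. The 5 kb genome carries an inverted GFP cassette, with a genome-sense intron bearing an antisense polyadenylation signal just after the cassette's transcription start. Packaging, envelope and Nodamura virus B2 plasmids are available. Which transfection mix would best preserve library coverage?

Review. Cargo size is the customary objection, but 5 kb packages comfortably.

My concern is that you have two answers to one problem, one preventing it and the other softening its consequences. When prevention works, the second has no benefit left to offer, while any harm it does continues.

Inverted cassettes lose titer because opposing transcripts form double-stranded RNA. B2 suppresses the response to that RNA, but your intron already cuts the antisense transcript short. In such vectors B2 can lower titer, possibly by binding the genome and hindering packaging. The evidence is limited, but you would risk marking fewer cells and losing barcodes.

Please specify transfer, packaging and envelope plasmids only, and reserve B2 for inverted cassettes without the intron. Calculate coverage from titers taken at under 20% positive cells. If yield is poor, look for splice sites flanking the packaging signal, which could compete with the intron's own, and move to a backbone without them.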